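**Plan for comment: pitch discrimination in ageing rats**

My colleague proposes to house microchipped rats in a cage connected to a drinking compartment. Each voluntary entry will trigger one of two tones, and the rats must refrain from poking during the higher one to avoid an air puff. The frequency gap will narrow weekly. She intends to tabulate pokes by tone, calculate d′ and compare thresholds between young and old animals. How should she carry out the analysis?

**Review**

Plot visit durations first. In Audiobox mice, counting very brief pokeless visits as withholding yields more false alarms, lower d′ and higher thresholds than excluding them. In rats this is a risk to check, especially if activity differs with age.

If a distinct brief peak appears, place a cutoff there and remove all visits up to it, irrespective of tone or poking. Compare each rat's brief pokeless share per tone with its share before conditioning. Increases suggest that real avoidance is being removed, so filtering needn't improve accuracy. Present the age comparison both with and without exclusion.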